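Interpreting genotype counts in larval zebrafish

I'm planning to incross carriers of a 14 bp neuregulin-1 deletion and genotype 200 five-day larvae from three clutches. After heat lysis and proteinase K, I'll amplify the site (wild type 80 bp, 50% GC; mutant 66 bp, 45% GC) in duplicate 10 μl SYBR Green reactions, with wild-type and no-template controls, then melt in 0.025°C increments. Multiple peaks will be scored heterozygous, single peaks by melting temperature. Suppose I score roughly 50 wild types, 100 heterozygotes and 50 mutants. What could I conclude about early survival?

I'll start by following a homozygous embryo through its five days. It lives on yolk, gets much of its oxygen by diffusion, and may begin with some maternal gene product. It could therefore have a poor heart or badly myelinated nerves and still be alive when collected. That limits what survival says about its health, but doesn't make the count wrong. If it died earlier, it would disintegrate or be cleared from the dish, leaving the deficit I am looking for. Recently dead larvae would have to be collected in quantity to hide that, which is unlikely if I pick those with a heartbeat.

Then I follow its DNA through lysis, amplification and melting. Stress during handling cannot change its genotype, but could the melt misreport it? The mutant product is both shorter and poorer in GC, and both changes lower its melting temperature, by roughly 3–4°C together. Salt differences between crude lysates should typically shift peaks by a degree or less. In a heterozygote, some strands reanneal with the wrong partner, leaving a 14-base bulge that melts earlier and adds to the multiple-peak pattern. SYBR Green can blur subtle variants, but this is a large difference in a tiny amplicon. To conceal lethality, I would have to miscall dozens of larvae as mutants and still happen to land on 1:2:1, which I find implausible.

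I would conclude that the counts fit Mendelian expectation and that homozygotes survive to five days about as well as their siblings. With 50 of 200, the mutant fraction is 25%, with a rough 95% interval of 19–31%. That excludes complete or severe early lethality, although a loss of up to about a quarter of the mutants could escape notice. The conclusion applies to this allele in offspring of carrier mothers, and leaves open normal organ function and survival once the larvae must feed.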